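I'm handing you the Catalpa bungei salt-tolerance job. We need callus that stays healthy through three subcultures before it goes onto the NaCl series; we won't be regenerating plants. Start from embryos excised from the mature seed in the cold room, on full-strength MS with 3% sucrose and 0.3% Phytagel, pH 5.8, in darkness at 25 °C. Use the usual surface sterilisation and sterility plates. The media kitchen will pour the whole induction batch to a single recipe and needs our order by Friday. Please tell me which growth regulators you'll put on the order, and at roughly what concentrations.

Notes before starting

My reflex for callus from seed is 2,4-D at about 2 mg/L with a little cytokinin. That recipe owes its reputation largely to cereals and herbaceous plants, though, and success is usually scored at induction. I have a woody Bignoniaceae species, one batch of medium, and tissue that must still be growing after three transfers.

Does seed dormancy call for gibberellin? Catalpa has little dormancy, and the embryos will be excised anyway, so it would mostly encourage seedling growth. Full-strength MS can be harsh on woody explants, but mature embryos are fairly tolerant, and I see no reason to reopen the basal medium. Losing regeneration capacity is irrelevant here, which also removes a main reason for wanting 2,4-D, its ability to induce embryogenic tissue.

Browning is what bothers me. Catalpa is rich in phenolics and iridoids, and a strong, persistent auxin could give a fine first flush that turns soft, brown and stagnant on subculture. Darkness will help, but may not be enough. Callus already declining would be useless on NaCl, where browning and lost growth are the very injuries we would score. I cannot be sure 2,4-D would do that, but with a single recipe there is no second arm to rescue us.

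NAA is gentler and more readily metabolised. Its drawback is rooting, particularly from an embryo with a radicle ready to grow, so it needs a substantial amount of cytokinin alongside it. BA should restrain roots and keep cotyledon and hypocotyl cells dividing. Too little auxin would then give shoots, so I want more than a trace. Thidiazuron is potent, but risks hard or waterlogged tissue over repeated passages.

I'll order BA at 2 mg/L and NAA at 0.5 mg/L, with no 2,4-D, for induction and maintenance. I'm reasonably confident in the pairing and less so in the exact ratio. I'll transfer every three weeks, carrying forward only pale, growing tissue.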